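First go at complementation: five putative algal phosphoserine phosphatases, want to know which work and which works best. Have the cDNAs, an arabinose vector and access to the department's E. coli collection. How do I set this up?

Use an E. coli serB deletion, which needs serine, and test for growth on minimal medium. Ask for the Keio mutant and its parent, BW25113, which conveniently cannot consume arabinose.

Clone each coding sequence without any predicted chloroplast transit peptide, using the same ribosome binding site and small tag. Include empty vector and E. coli serB as controls, and recover transformants on LB with antibiotic and 0.2% glucose.

Wash cells twice to remove serine, adjust to an OD600 of 0.5, and spot tenfold dilutions on M9 with antibiotic, 0.4% glycerol and 0, 0.002, 0.02 or 0.2% arabinose. Leave out glucose, which represses the promoter, and casamino acids, which supply serine. Duplicate plates with about 0.5 mM serine will reveal toxicity. Incubate at 30 °C for two to four days.

Rank the positives by exponential growth rate in liquid, using three independent transformants each. Check that the serB control, at its best induction, grows about as fast as the parent carrying empty vector, since a host limited by something else can make different enzymes look alike. Low induction separates the candidates best, because abundant weak enzyme can rescue fully. Check protein levels by western blot, and retry negatives at 20 to 25 °C or codon optimised.

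Growth tells you which works best in E. coli. For the best catalyst, purify the proteins and measure phosphate release from phosphoserine with malachite green.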